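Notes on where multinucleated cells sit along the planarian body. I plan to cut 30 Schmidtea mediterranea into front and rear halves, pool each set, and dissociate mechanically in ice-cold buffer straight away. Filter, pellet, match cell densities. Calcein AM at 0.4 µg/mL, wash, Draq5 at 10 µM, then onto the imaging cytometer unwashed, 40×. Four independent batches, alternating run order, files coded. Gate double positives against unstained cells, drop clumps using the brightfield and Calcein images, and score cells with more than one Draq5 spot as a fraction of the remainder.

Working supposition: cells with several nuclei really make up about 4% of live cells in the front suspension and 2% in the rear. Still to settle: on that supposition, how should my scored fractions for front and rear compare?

The scored fraction depends on how faithfully Draq5 spots represent nuclei. One concern is that uneven staining could split a single nucleus into several apparent spots. However, Draq5 at 10 µM is within its normal working range and is routinely used unwashed. Nuclear DNA dominates its signal, and mitochondrial or diffuse cytoplasmic staining is unlikely to produce nucleus-sized objects. Matched densities and alternating run order should also make any error similar in both halves. A shared false-positive rate would have to reach about 2% of cells to compress the comparison to 6% versus 4%, and even then the direction would survive. That much error is unlikely with a sensible minimum spot size, and it would be visible in the images.

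Residual doublets and late mitotic cells could add a similar background. Brightfield and Calcein screening removes most doublets, while anaphase and telophase cells are rare. Cutting immediately before cold dissociation also leaves no time for a wound-induced mitotic response.

In the other direction, overlapping nuclei can merge in a two-dimensional image, and some large cells may be rejected as clumps. These losses should be roughly proportional in both suspensions. Erasing the difference would require front cells to be detected at half the efficiency of rear cells, which nothing in the procedure suggests.

The front should therefore score about twice as high as the rear, near 4% versus 2%. Both values may run somewhat low through missed nuclei, and slight background may narrow the ratio, but the front excess should remain clear.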